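Add peroxidase and peroxide to digested tissue matrix, and its fluorescence dips, although crosslinking ought to raise it. The matrix's native glow is being lost, possibly to oxidation. Anyone following gel formation this way can underestimate the reaction, even after subtracting the starting value.

My other reading was on spores. Ultraviolet absorbance after boiling is meant to report dipicolinic acid, but unidentified compounds absorb as well, making nearly empty mutants look well stocked. Both assays give the target credit or blame for something else in the sample.

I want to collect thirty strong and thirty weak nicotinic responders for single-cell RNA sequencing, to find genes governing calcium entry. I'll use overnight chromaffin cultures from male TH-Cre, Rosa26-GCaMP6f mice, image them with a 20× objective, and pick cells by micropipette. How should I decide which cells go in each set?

I'd be sorting on light that has more than one source, and the less target there is, the more the other source decides. GCaMP is my target and cellular autofluorescence my interfering material. It probably dominates the baseline of faint cells, so picking the lowest fold changes could spend my sequencing budget on cells that are merely poorly labelled.

I can't count on F/F0 to remove expression differences. Even with Rosa26, TH-Cre leaves some chromaffin cells barely fluorescent, and their ratios are around a seventh as large with unchanged kinetics. I'll first plot ratio against resting brightness at constant settings, then draw both sets from well-labelled cells with matched baselines. Dim cells with normal rise times and half-widths won't count as weak responders. If too few remain, I'll consider Sox10-Cre for more even labelling.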